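Dear colleague,

Many processes deliver less once they are driven past a certain point.

A freezer mill grinding dried root can make coarser powder at top speed than at a middling one, possibly because its magnetic hammer reverses before completing each stroke. Running it longer doesn't make up the difference.

Likewise, lung organoids pushed to mature by both adding a drug and withdrawing growth signals show strong markers, yet can resist separation into intact cells. Nobody knows why. Keeping the growth signals gives more workable cultures. Now to your plan.

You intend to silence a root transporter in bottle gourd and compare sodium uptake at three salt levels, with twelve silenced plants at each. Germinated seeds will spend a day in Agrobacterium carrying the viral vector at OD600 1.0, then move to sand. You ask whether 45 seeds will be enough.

That count assumes that four in five will be silenced. Your dense suspension is the top speed or the harsher medium, and usable plants are what you stand to lose. Expect only about eleven, possibly because the bacteria overburden the seedlings.

Before ordering more seed, lower the density. Long soaks of bottle gourd work best near OD600 0.4, silencing roughly nine in ten, though the evidence is slender. For 100 mL, dilute 20 mL of an OD600 2.0 stock with 80 mL of inoculation buffer, and simply soak for a day. Treat about 50 seeds, after a pilot confirming root knockdown by RT-qPCR.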